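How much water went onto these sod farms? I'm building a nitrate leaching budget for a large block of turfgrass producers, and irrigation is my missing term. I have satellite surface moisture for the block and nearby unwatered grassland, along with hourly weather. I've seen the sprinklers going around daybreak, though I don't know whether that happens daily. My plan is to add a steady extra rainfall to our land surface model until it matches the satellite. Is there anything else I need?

Yes, you need the watering timetable, so ask the growers before running anything. In a model like yours, a short soaking can keep the soil wetter overall than the same volume as endless drizzle, perhaps because drizzle evaporates more readily. Your fit would make up the shortfall with water nobody applied. A mere 0.01 cm³/cm³ can change the answer by upwards of 20%, and with daybreak watering your total could be about one and a half times the truth.

Not every group finds this, and the size depends on model, soil and climate, so measure it yourself. Run one total as drizzle, as daily morning sets and as twice-weekly sets, and average the moisture at satellite times. Change the total to get S = Δmoisture/Δirrigation. Pulsed minus drizzle moisture, divided by S, is roughly the water your plan would invent.

Then build the real days and hours into every run. If the growers can't tell you, do the whole estimate under each believable timetable and carry the spread into your nitrate budget.

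Use the unwatered grassland to check for an offset between model and satellite. Don't rescale the turf data to an unirrigated run's climatology, or you'll wipe out what you're measuring.

Work in blocks of 16–24 days, as starting wetness tends to take over below about 10. Try about 100 amounts per block, avoiding a range lopsided toward high values, which turns noise into extra irrigation. Score each run with exp(−Σ(observed − simulated)²/(2σ²)), summed across the block, where σ is the satellite's error standard deviation. Divide the scores by their sum, take the weighted mean water input and subtract measured rain. Resample the soil states by those weights and move on.

Finally, generate artificial observations from known irrigation and analyze them with right and wrong timetables. Pick your block length from those runs, and judge by seasonal totals. Weekly correlation can look superb even when the total is far off.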